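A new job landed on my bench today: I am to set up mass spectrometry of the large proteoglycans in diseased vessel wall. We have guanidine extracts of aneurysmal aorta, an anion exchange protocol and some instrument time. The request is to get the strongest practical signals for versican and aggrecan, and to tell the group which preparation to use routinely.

My first instinct is to use the high-salt peak for everything, but what does it actually collect? It collects molecules with glycosaminoglycans attached. Remodelled aorta contains plenty of severed G1 domains that have none, and those will come off sooner.

What matters is recovery of my target divided by recovery of all protein. Keeping a tenth of the protein and a twentieth of the G1 would halve my signal at equal loading. With proteoglycans as a class gaining only about threefold, I expect G1 to end up weaker than before fractionation. G3 may strengthen, leaving a deceptively flat protein total.

So I need a recommendation for each domain. I will reserve extract, keep every fraction, and deglycosylate and trypsinise them together. Plotting log2(late peak/extract) in 50-residue windows will show which regions benefit. A blot should place versikine early and large versican late.

Provisionally, total extractable G1 gets measured in the extract, and chain-bearing forms get separate G3 and G1 readouts in the late peak. The supporting evidence is slim, and healthy wall may behave differently, so controls need their own pilot.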